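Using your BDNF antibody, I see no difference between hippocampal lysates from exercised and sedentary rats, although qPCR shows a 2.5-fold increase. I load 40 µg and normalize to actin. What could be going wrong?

My best bet is that the protein increase is too small for your blot to resolve. BDNF protein often rises only tens of percent with exercise, even when mRNA rises much more. I'd check these in order:

1. The effect may be small or delayed. Protein can lag behind mRNA and is also transported and secreted. Aim for eight or more rats per group after two to four weeks of running, collected at the same time of day. If your primers detect a single noncoding exon, repeat with coding-region primers, since total mRNA may have risen less.
2. You may be measuring the wrong band. Mature BDNF runs near 14 kDa and proBDNF near 32 kDa, and nonspecific bands are common. Run recombinant BDNF alongside, plus knockout tissue if available, and quantify each form separately.
3. The measurement may be nonlinear. Actin is usually saturated at 40 µg, so normalize to total protein staining.
4. Recovery may be poor. Sonicate in RIPA with protease inhibitors, or try acid extraction. Use a 15% gel, a 0.2 µm membrane and a short transfer to retain mature BDNF.

The quickest check is one gel with 10, 20, 40 and 60 µg of pooled lysate beside roughly 0.1 to 1 ng of recombinant BDNF. A visible standard without a matching lysate band points to extraction or low abundance, while a missing standard points to transfer or detection. In that case, send us the image and lot number.

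If the band matches and scales with loading, move to a mature BDNF ELISA validated for rat brain, which resolves small differences better.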